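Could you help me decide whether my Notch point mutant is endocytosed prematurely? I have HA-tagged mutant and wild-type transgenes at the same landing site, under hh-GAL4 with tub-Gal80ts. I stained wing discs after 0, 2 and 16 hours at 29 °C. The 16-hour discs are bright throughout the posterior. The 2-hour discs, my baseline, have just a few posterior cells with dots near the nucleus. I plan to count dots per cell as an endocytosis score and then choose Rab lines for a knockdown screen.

Those few dotted cells at two hours are probably your newly induced cells. Such a brief release from Gal80ts can already label isolated cells, and their Notch is still in perinuclear ER puncta. Scoring these as endosomes would base your screen on protein that has yet to reach the surface. The 16-hour discs cannot settle the matter either, because they pool arriving and departing molecules.

First confirm that the dots overlap Calnexin and are absent from anterior cells and unshifted discs. Then use that two-hour shift as a pulse. Move both genotypes back to 18 °C, fix at 0, 1, 2 and 4 hours, and image separate cells from top to bottom. Wild type should pass from ER to Golgin84-positive Golgi, then to the apical membrane, and reach endosomes by roughly four hours.

Count a dot as endosomal only if it carries Rab5 or Rab7. Proceed to the screen if the mutant enters these compartments clearly earlier than wild type. The comparison is qualitative, so similar images would leave a small rate difference possible.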